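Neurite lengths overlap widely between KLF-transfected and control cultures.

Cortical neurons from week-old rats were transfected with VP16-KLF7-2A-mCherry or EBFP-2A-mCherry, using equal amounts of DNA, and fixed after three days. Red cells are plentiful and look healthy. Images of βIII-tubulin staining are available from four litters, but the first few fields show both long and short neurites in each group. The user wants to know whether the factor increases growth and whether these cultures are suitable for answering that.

Check which gene is in the vector. A linked reporter is a known concern for KLF6, because KLF6-2A-mCherry can lack most of the growth activity of the unmodified gene. That case calls for untagged KLF6, co-transfected with one part separate reporter plasmid per four parts test plasmid.

Here the insert is VP16-KLF7, which promotes neurite growth in this very configuration. Tolerance of 2A belongs to the individual protein, and a problem with its relative is no reason to rebuild a functionally validated construct. Keep the plasmids and analyze the existing cultures in the normal way. Individual neurons vary greatly in length, so overlap in a few fields is expected even when the means differ.

1. Code the image files so that the person tracing does not know the condition.
2. Set one mCherry threshold for identifying transfected neurons, and apply it to both groups.
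3. Choose fields systematically, using the same rules throughout to exclude dead cells and neurites that cannot be assigned to a cell body.
4. Measure at least 200 mCherry-positive neurons per condition. Follow the βIII-tubulin channel, since reporter brightness can affect how much of a thin process is visible.
5. Reduce the measurements to one mean per condition for each litter. The sample size for the comparison is four.
6. Run a paired comparison of those means. Express the effect for each litter as 100 × (VP16-KLF7 mean)/(control mean), and give the average with its confidence interval.

Interpret the outcome as usual. An interval lying above 100% supports increased growth, while a wide interval spanning 100% leaves the question unresolved. Name the factor as VP16-KLF7 in the report, since the result applies to that activator fusion. No recloning or additional reporter plasmid is needed.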